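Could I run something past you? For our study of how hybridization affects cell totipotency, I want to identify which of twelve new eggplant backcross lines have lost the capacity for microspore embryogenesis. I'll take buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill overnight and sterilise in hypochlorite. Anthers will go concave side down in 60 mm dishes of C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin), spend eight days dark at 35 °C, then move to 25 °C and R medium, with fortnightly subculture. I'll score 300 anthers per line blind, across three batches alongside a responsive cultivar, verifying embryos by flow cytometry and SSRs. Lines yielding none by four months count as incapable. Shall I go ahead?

The claim rests on negative results, so I need to ask what could make a capable line yield nothing. Young donors and DAPI staging guard against poor starting material, three batches guard against a bad week, and flow cytometry with SSRs deals with somatic embryos. But all 300 anthers of a line meet the same induction medium. Would a line that fails on it also fail on another?

There is no reason to assume so. In plant tissue culture, genotypes commonly differ in the hormones and sugar they need, and these new backcrosses carry untested combinations of genes. A dose of 5 mg/L 2,4-D that induces embryos in one could drive another into callus. The responsive cultivar shows only that the medium suits that cultivar, and more anthers would repeat the same mismatch. Hybridization might then have changed a line's culture requirements while we report that it abolished totipotency.

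I would not go ahead on C medium alone. Split each line's staged anthers between it and a contrasting, auxin-free medium. One option that has worked experimentally in eggplant, though the evidence is limited, is half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Score callus and embryos separately, and describe lines failing on both as unresponsive on the media tested.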